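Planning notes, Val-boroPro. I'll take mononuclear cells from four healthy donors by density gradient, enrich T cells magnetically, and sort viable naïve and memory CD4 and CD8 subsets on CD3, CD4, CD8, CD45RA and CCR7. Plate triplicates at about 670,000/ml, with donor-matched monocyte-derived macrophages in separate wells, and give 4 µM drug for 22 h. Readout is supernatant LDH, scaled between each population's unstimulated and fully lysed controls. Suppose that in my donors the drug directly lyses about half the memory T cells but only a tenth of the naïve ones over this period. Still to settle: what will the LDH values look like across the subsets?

The assay responds to LDH activity in the medium, whichever cell or serum component supplied it. Memory cells may contain more LDH than naïve cells, and macrophages contain much more, so raw absorbances won't be comparable. Scaling each population to its own unstimulated and fully lysed wells removes that difference along with the constant serum background. Small resting T cells give a modest assay window, but this density should be workable.

Could something else supply the signal? Monocytes can respond to Val-boroPro and carry more LDH per cell. After magnetic enrichment and sorting on CD3 plus subset markers, though, I'd expect roughly a percent or less. Even with several times the LDH per cell, they would add only a few percentage points. They would have to be far more numerous, and concentrated in the memory gates, to create a 40-point gap. Indirect killing by such rare cells is also unlikely to add much, and the macrophages are in separate wells. If the T cells did not respond at all, I would see values near zero beside a positive macrophage signal.

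Could the signal be hidden? LDH is reasonably stable in medium over this period, so early release should mostly still be measurable, and I have no reason to expect this peptidase inhibitor to inhibit it. Spontaneous death after sorting raises the baseline and narrows the window, but the scaling largely accounts for that unless viability is poor. It matters most for the precision of the small naïve signal.

I therefore expect scaled LDH release of about 50% in the memory CD4 and CD8 subsets and about 10% in the naïve subsets, with the latter close enough to baseline to look marginal in some donors. The values should follow the fractions lysed reasonably well. The macrophages will probably release LDH too, but their percentage cannot be predicted from the T cell figures.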